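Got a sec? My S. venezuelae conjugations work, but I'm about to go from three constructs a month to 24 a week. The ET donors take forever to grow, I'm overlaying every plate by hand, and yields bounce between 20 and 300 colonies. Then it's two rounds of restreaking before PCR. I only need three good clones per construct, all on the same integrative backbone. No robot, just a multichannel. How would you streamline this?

I'd run one weekly batch of small matings and cut to one restreak. Even 20 colonies is plenty when you need three, so the variable yield isn't worth chasing.

1. Make one large batch of competent ET12567/pUZ8002, transform verified plasmids in parallel, and freeze the donors in a plate layout that suits your multichannel.
2. Grow donors overnight in 24-well deep blocks with full selection. Dilute about 1:20 the next morning with only the construct's antibiotic, which helps them grow faster. Harvest around OD600 0.4 to 0.6, reading a few representative wells, and wash twice in the block.
3. Freeze single-use aliquots from one large spore harvest, which removes a likely source of variation.
4. Mate in six-well plates of your usual agar, one construct per well, so the week fits on four plates. Keep roughly your current cell numbers at first. Dry the agar well, then add antibiotic overlay scaled to the agar volume and rock to cover, with no spreading.
5. Pick four colonies per construct and streak once for singles on sectors with selection plus 25 micrograms/ml nalidixic acid.
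6. Run colony PCR from that streak, which makes exactly 96 reactions, plus a strip of controls. Heat a little young mycelium in 50 microliters of DMSO for ten minutes at 95 °C and use 1 microliter per 25 microliter reaction. One primer pair across the integration junction serves every construct and can't amplify from donor plasmid. Check the insert in the keepers to catch swaps.

Before freezing, test each keeper for surviving E. coli on LB at 37 °C overnight, and restreak only those that fail.

Pilot this on four constructs, including a poor performer, and keep full plates for any that give fewer than five colonies. If overlays remain the bottleneck, try spot matings and scrape them onto selective agar the next morning. Transforming next week's donors while this week's matings incubate takes most of the waiting out of the schedule.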